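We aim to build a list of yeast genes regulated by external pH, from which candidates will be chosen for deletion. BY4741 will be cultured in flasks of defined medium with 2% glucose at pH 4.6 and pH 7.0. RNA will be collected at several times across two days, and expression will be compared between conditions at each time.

A hasty gene list would mistake medium artifacts for pH regulation. Ordinary ammonium cultures converge toward pH 3.5, whereas unbuffered urea, or neutral citrate-phosphate at just 35 mM, introduces a long lag and shifts growth stage.

Both filter-sterilized media will therefore contain ammonium sulfate and urea at 2.5 g/L apiece, with tenth-strength buffer: 9.4 mM Na₂HPO₄ and 5.3 mM citric acid for pH 4.6, and 16.5 and 1.8 mM for pH 7.0. This preserves normal growth and limits the decline to about half a unit. Candidates will be selected from these cultures, with pH recorded at every harvest.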